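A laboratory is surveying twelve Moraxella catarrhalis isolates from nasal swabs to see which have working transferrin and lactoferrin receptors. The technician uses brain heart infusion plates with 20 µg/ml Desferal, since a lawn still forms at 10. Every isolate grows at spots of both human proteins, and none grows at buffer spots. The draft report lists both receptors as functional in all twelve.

**1. Why is the report premature?**

Stopping the lawn can take less chelator than stopping receptor-independent feeding. An isolate with a broken receptor may still flourish on transferrin, probably by capturing released iron through other transporters.

**2. How should the technician choose the conditions?**

He should titrate Desferal from 10 to 50 µg/ml with a reference strain and its tbpA and lbpA null mutants. For each protein, a dose qualifies only if the matching mutant fails while the reference grows well. Lactoferrin may qualify at a lower dose because it binds iron more tightly. He should then compare isolates comfortably above each lower boundary, including the mutants every time. Without them, he should start at 50 µg/ml and label receptor dependence unverified, since that figure rests on one strain background and medium.

**3. Would failure at 50 µg/ml prove that an isolate's receptor is defective?**

No. Losing an accessory transporter such as CopB can also prevent growth there. He should test the lowest qualifying dose too, where residual growth would point toward an indirect defect.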